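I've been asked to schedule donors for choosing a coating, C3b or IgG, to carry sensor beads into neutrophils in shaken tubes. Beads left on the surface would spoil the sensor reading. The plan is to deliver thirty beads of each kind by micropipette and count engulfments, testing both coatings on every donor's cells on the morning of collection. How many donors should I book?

Donor variation is the obvious worry, but each person serves as their own control. What bothers me is that we would audition the coatings with help they won't get in use. If modest activity earns full marks, good and mediocre candidates tie. Badly impaired bacterial kinases can drive a normal reporter response for that reason, however many replicates one runs.

Pipette-held neutrophils readily swallow both coatings, possibly because the contact is forced, whereas in suspension many bound C3b beads remain outside. Extra donors would only make me more confident in a misleading tie.

I'll pilot freely mixed samples instead, shaking ten Atto647-oligonucleotide beads per cell for 15 minutes at 37°C, with matched, subsaturating coatings. On ice, half of each sample gets 1 µM complementary quencher. I'll rank by the fraction of mean cell fluorescence surviving, corrected against free beads, and book donors from the scatter in those paired differences.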